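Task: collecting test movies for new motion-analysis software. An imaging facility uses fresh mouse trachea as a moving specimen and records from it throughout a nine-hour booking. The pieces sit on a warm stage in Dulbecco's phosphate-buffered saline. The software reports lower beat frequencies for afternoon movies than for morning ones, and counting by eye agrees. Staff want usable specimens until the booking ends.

Switch to 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, starting at dissection, and hold at 37.5 °C. Your present buffer lacks glucose, and its calcium, magnesium and phosphate do not prevent slowing. The simpler mixture sustains beating for up to twelve hours without them. Expect frequency to climb by about a third instead, so score the software against manual counts of the same movie, never against the morning value. Evidence for this mixture is sparse, so confirm frequency, flow, viability and pH over one complete booking.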